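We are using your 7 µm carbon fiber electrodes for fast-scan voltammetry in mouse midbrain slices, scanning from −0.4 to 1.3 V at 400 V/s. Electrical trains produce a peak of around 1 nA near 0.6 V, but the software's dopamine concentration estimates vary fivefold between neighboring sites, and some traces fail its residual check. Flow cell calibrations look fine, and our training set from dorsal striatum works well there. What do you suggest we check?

My best bet is that the striatal training set doesn't describe your midbrain signals. At 1 nA, interferents and drift that are negligible in striatum can dominate the fit. Don't report concentrations from traces that fail the residual check.

Check these in order:

1. Look for pH, ionic and drift contributions. Compare color plots from passing, failing and unstimulated runs. Cycle the electrode in tissue until stable, subtract background immediately before stimulation, and average three to five trains a few minutes apart.

2. Test for serotonin, especially in or near the nigra reticulata. It also oxidizes near 0.6 V, but reduces near 0 V rather than dopamine's −0.2 V. Compare uptake blockers too, using 1 µM citalopram and 1 µM GBR 12909 in separate slices. Run serotonin standards last because they foul the fiber.

3. Rebuild the training set with the same electrode, at matching amplitudes, including pH and serotonin where present.

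4. Map sites against TH staining, keeping depth and stimulator distance fixed. Variation among clean dopamine voltammograms may be real.

The quickest first step is overlaying normalized midbrain and striatal voltammograms from one electrode. If the signal remains mixed, report oxidation current, try the VTA, where dopamine is easier to isolate, or record D2-IPSCs.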